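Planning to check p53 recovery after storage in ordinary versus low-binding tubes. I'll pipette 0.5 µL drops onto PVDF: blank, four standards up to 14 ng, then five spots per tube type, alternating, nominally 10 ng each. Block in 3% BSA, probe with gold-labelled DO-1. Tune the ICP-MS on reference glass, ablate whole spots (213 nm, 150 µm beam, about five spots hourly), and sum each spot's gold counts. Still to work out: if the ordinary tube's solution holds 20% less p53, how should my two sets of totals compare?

Your fifteen spots will take about three hours, which is long enough for laser output and ICP-MS sensitivity to drift, and tuning on glass won't correct that. Alternating the tube types protects the comparison, though. The two sets are measured only about twelve minutes apart on average, so even a steady drift of 10% per hour would shift their ratio by roughly 2%. Absolute recoveries are more exposed because the standards run first. Summing whole spots also takes care of most variation in spreading.

The other question is whether gold binding still tracks p53 near 10 ng. That load over roughly a square millimetre is around 1% of PVDF's binding capacity, so retention should be similar for both sets. Label crowding could flatten the response, particularly if your gold is a large colloid. However, your standards extend past both 8 and 10 ng, so flattening severe enough to hide the difference should be visible in the same run.

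With standards rising proportionally through that region, expect the ordinary-tube totals to average about 0.8 times the low-binding totals after blank subtraction, corresponding to roughly 8 versus 10 ng if the low-binding tube loses little. Neighbouring pairs should show about the same ratio throughout the run. If the upper standards bend over, the count gap will be smaller than 20%, and you should convert to nanograms through the curve or dilute both samples equally before comparing.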